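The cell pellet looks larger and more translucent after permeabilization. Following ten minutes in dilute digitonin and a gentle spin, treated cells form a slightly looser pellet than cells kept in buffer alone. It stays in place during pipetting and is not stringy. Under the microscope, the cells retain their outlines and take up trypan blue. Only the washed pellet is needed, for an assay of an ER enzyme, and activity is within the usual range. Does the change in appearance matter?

No, that is how digitonin-permeabilized cells normally look. Once the plasma membrane is perforated, cytosolic protein leaks out and the cells often swell a little, so they scatter less light and pack less tightly. The ER membrane contains little cholesterol and is largely spared by dilute digitonin.

Your other observations agree. Trypan blue uptake with preserved outlines shows that the cells are permeable but still structurally whole, and the lack of stringiness argues against ruptured nuclei releasing DNA. Most importantly, the pellet survives handling and has the usual enzyme activity, so carry on with the same protocol.

Keep the digitonin concentration, cell number, time and temperature consistent between preparations. Leave a little liquid above the pellet when removing washes, and resuspend gently with a wide-bore tip, since permeabilized cells are more fragile. If a pellet ever starts to slip, add a couple of minutes to the spin before increasing the speed.

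If you compare activity with the buffer-only cells, normalize to starting cell number or an ER marker such as calnexin. The permeabilized pellet has lost cytosolic protein, so its activity per milligram will look higher even when the amount of enzyme is unchanged.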